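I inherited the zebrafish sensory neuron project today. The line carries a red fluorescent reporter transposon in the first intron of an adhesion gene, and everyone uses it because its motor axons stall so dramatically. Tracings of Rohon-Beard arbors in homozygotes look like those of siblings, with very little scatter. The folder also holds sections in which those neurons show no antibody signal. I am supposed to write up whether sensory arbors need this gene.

What does this insertion actually remove? The coding exons are all still there. If some transcripts skip the cassette, sensory neurons might get enough protein while motor neurons fall short. The small scatter doesn't help me, because a consistent leak would give consistently normal arbors.

So I need an inherited deletion. I'll cut out the coding region with two CRISPR guides, sequence the junction, outcross carriers onto our background and intercross them. A western blot with a validated antibody must show that the protein is gone. Then I'll trace both neuron types in deletion and insertion fish at the same stage, scoring heterozygotes apart from wild types.

If sensory arbors fail only with the deletion, the apparent selectivity came from the allele. That would only imply leakage, so I'll also look for correctly spliced message by RT-PCR. If the alleles match throughout, we can keep ours.

I can't lean on those blank sections either, since they might miss protein in the processes. I want whole mounts of an endogenously tagged line at several stages. For now I'll write, "No sensory defect was detected with this allele."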